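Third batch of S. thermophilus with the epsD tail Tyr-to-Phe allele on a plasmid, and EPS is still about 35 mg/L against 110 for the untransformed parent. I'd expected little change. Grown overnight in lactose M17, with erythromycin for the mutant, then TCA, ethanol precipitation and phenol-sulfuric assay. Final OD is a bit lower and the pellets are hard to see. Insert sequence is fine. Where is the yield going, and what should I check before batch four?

My best bet is that much of the gap comes from the comparison and the prep, since only the mutant faces erythromycin and plasmid burden, and barely visible pellets are easily lost. Three batches would repeat the same bias. I'd check these in order:

- Selection may reduce EPS more than final OD suggests. Grow empty vector, plasmid-borne wild-type epsD and the mutant in the same erythromycin, harvest at matched growth stage, and normalize to OD.
- Recovery may be poor. Use three volumes of cold ethanol overnight, spin at 12,000 g or more for 30 minutes, and pipette off the supernatant. Rinse the TCA pellet and pool the rinse, since it traps EPS. Spiking a split sample with dextran will reveal gross losses.
- Lactose and M17 polysaccharides both react with phenol-sulfuric acid. Dialyze the redissolved pellets for two days and subtract uninoculated medium taken through the whole prep. If that blank is large, switch to a defined medium.
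- The effect may be real, because extra or mutant EpsD could interfere with the native EpsC/EpsD complex.

Run the blank and spike first, then make batch four the three plasmid strains plus parent in triplicate. Low yield with empty vector implicates selection or burden, while low yield with both epsD plasmids implicates dosage. If only the mutant is low, confirm it by chromosomal replacement. Before attributing that to lost phosphorylation, compare a kinase-inactive Walker A mutant with its tail intact. Tail tyrosine hydroxyls may help hold EpsD subunits together, so phenylalanine could break that contact much as phosphorylation would.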